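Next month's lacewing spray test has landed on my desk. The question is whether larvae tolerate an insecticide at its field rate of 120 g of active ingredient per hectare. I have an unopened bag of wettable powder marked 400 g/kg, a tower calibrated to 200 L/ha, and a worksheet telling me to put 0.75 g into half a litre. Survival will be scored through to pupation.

Rushing this could produce a verdict of "harmless at field rate" for larvae that never received that rate. If the powder were a fifth understrength, they would get 96 g/ha while both balance and tower behaved perfectly. Errors that large are possible, as are excesses, although the evidence is too slim to say how likely they are.

Before spraying, I will get three representative portions of the bag measured by validated chromatography against a certified standard. Recovery and replicate agreement must be acceptable, and a surprise means a rerun.

The grams to weigh are 1000 × target g/ha × batch litres ÷ (deposit in L/ha × measured g/kg). A result of 320 g/kg would change the worksheet's 0.75 g to about 0.94 g.

On the day, I will sample the stirred suspension for analysis as I load it, and promptly weigh sprayed discs before, during and after the series. My reported rate will be analysed g/L times measured L/ha, and I will confirm that it reaches 120 before calling anything tolerated.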